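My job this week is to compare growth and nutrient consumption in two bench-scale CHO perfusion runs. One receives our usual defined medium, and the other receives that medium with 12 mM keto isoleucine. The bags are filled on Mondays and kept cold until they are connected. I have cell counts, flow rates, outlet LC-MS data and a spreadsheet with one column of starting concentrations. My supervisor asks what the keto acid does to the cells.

An outlet concentration reflects everything that happened to the medium, including what happened in the bag. Keto isoleucine near this dose can take out over half the riboflavin in fresh medium, so that single starting column could make a chemical loss look like hungry cells. I expect thiamine to hold steady despite forming adducts.

I need two measured columns. I will assay riboflavin in both finished media against a labeled standard, at filling, at connection and when the bags come off. The loss is only roughly known and its rate is not established, so I cannot calculate my way around sampling. Cell-free aliquots under culture conditions will give me the chemical loss rate in the vessel, r.

For each run at steady state, I will use q = [D × (Cin − Cout) − r]/Xv, with its own perfusion rate, inlet, outlet and viable density.

If the bags differ beyond assay scatter, I will try adding the keto acid just before use and excluding light, then assay again because neither fix is proven. I will also test restored riboflavin before attributing any growth difference to the keto acid.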